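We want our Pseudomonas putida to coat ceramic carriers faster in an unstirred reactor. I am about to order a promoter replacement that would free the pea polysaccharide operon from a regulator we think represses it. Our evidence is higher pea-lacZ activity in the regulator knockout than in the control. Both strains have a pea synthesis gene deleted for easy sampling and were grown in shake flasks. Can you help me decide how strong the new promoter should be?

Hold the order until you know that this repression exists in polysaccharide-producing cells. A synthesis deletion can create a regulator's apparent effect even when both strains carry it. Evidence for that is limited, so test yours. Assay the reporter in matrix-intact wild type and knockout, grown on carriers under reactor conditions and thoroughly dispersed. Base the design on their ratio. Run the deletion pair alongside only to test for interaction, using two-way ANOVA on log activity. If the intact ratio is near one, there is little repression to relieve.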